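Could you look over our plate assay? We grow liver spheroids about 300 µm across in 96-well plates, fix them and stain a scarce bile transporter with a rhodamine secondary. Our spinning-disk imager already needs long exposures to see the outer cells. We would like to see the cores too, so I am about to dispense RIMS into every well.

Hold off, because the concentrated iohexol in RIMS dims xanthene dyes such as rhodamine. Cut the iohexol and let other solutes supply the refractive index. OPTIClear does this with 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine (w/v, pH 7-8), although it still costs some signal.

Its benefit in spheroids is an extrapolation, so try each medium in spare wells. Record the same outer cells before and after equilibration at one exposure, subtract background, and divide after by before. Fill the plate with the brightest medium that also reveals the cores.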